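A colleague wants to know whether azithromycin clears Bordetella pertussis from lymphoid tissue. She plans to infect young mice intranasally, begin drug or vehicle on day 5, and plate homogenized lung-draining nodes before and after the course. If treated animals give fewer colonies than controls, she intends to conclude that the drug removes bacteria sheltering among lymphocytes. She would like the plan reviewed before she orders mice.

The conclusion requires bacteria among the lymphocytes to begin with, and this design cannot establish that. On day 5, certain toxin-producing pertussis strains yield upwards of a hundred colonies from a mouse's draining nodes while microscopy finds them only on the capsule or outside it. A fall in colonies could therefore occur without any interior population being cleared.

She should add matched nodes for sectioning at baseline and at the end of both arms, collected alongside those she plates. After staining for bacteria, B220 and CD3, she should scan entire sections from several depths and score the B-cell zones, T-cell zones, capsular margin and adjoining tissue separately.

Sampling matters most after treatment, when bacteria may be scarce. The colony count times the proportion of the node imaged estimates how many she would see if they lay inside. An expectation of one or two calls for more sections.

I recommend imaging the baseline first. If intact bacteria occupy the lymphocyte zones, she should proceed. If thorough sampling finds them only at the edges, she should recast the endpoint as clearance of node-associated bacteria.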